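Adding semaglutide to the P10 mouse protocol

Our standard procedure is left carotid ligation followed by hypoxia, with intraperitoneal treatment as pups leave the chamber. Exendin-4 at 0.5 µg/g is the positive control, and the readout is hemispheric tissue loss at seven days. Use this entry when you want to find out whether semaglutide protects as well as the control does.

1. Take glucose readings from injured pups in all groups before dosing and at 0.5, 2 and 24 hours. This is the essential check. Unlike exendin-4, semaglutide at 0.5 µg/g can cause early, lasting hypoglycaemia that may wipe out its benefit. Uninjured littermates may not reveal this.
2. Log deaths by group and show survivors separately, because scoring deaths as maximal injury blends toxicity with efficacy.
3. If readings drop, feed glucose at 2 mg/g and test again, since one feed may be insufficient.
4. Retest at a lower dose with glucose support. Try 0.25 µg/g within a range of about 0.1–0.5 µg/g, injecting once because semaglutide is long-acting. Accept only a protective dose with normal glucose and no added deaths.
5. Include supplemented and unsupplemented groups for vehicle and both doses. Hypoglycaemia is only the probable culprit, and this separates the effect of sugar from that of dose.
6. Check temperature after return to the dam, because cool pups can look protected.

These doses are provisional and come from one strain. If glucose holds steady, examine exposure, timing and group size.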